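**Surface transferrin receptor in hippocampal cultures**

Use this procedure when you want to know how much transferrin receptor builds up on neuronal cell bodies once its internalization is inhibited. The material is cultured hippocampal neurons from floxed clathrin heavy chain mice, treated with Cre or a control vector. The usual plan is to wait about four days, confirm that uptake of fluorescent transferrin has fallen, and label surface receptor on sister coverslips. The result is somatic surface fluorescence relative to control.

A transferrin check falls short when it is used to declare synaptic vesicle retrieval clathrin-independent. In these cultures at room temperature, retrieval stays nearly normal at about 75% somatic clathrin loss and is strongly inhibited near 90%. Experience differs between labs, so retrieval projects should check their own depletion curves.

Here, the process to be inhibited is transferrin receptor internalization in the soma, which is exactly what the uptake assay reports. The usual check is sufficient.

1. Treat sister coverslips from one preparation with Cre or control vector. Matching them keeps differences in age and density out of the comparison.
2. Wait about four days. Roughly three quarters of somatic clathrin is gone by then, which is enough to block most transferrin uptake.
3. Incubate one set briefly in serum-free, transferrin-free medium, then add fluorescent transferrin for the same time and at the same temperature in both groups. The first incubation clears unlabelled transferrin that would compete with the probe.
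4. Chill the cells, strip surface-bound probe with an acid wash, fix, and measure somatic fluorescence. Stripping matters because probe held on the surface would otherwise be counted as uptake.
5. Label the second set live and cold with an antibody to the receptor's extracellular domain, then wash and fix without permeabilizing. Cold halts trafficking, and intact membranes keep the antibody away from internal receptor.
6. Image both groups with identical settings, subtract background, and express the Cre signal relative to control. Repeat with independent cultures, since cells on one coverslip are not independent replicates.

If uptake has not clearly fallen, check Cre delivery before using the batch. If it is largely blocked, accept that receptor internalization is inhibited and report the surface measurement from day four, with no need for deeper depletion.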